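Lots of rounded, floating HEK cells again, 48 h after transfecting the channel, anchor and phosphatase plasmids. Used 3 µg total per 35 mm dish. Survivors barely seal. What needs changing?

Too much DNA and reagent for too long is my best bet. Drop to about 1 µg total per dish (try 0.4 µg channel, 0.4 µg anchor and 0.2 µg phosphatase) and scale the reagent down to match. Transfect at 60–80% confluence, change the medium after 4–6 h and record at about 24 h.

The next suspect is the phosphatase. At high expression it can deplete PIP2 without recruitment, weakening adhesion, so you may need 0.1 µg or a weaker promoter. The channel can also be toxic, in which case halve it or culture with a reversible blocker.

To separate these in one round, run the reduced mix alongside dishes lacking either phosphatase or channel, topped up with empty vector, plus an empty vector dish and an untransfected one. Whichever omission rescues the cells points to the culprit. If empty vector also kills them, use a gentler reagent and endotoxin-free DNA. If untransfected cells look poor, thaw a fresh vial and test for mycoplasma.

For better seals, replate gently onto poly-L-lysine coverslips 3–4 h before recording and choose smooth, isolated, modestly fluorescent cells, since the brightest are often the sickest. Should currents be too small at 24 h, raise only the channel DNA, or move to a stable channel line and transfect just the other two.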